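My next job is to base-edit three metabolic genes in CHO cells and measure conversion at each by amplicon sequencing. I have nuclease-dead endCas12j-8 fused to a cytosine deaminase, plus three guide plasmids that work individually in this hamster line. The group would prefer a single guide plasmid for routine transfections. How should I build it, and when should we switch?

Cas12j needs RuvC to process arrays in vitro, so inserting tRNAs is tempting. Yet this RuvC-dead editor edits three sites from a bare array in transfected HEK293T cells, so I shouldn't assume I need them.

Performance in CHO isn't established, which makes this a trial. I'll put three repeat-spacer units after one U6 promoter and compare that with my three plasmids mixed, matching editor and total guide DNA. Consistently lower conversion at a target base means the array loses efficiency there. We'll use separate guides meanwhile and switch if the array keeps up.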